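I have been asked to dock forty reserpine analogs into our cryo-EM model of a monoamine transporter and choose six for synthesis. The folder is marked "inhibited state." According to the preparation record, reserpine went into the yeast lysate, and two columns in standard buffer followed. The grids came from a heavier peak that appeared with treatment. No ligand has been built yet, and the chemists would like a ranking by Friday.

Most people would start by placing reserpine in the cavity and docking around it. But I have no evidence that it is there. A drug that hardly leaves energized membranes can still be absent after drug-free purification, and I could end up ranking compounds against the wrong conformation.

I will first refine an empty, resting-state model and inspect the pocket. In VMAT2, that state faces the lumen, whereas the reserpine complex opens toward the cytoplasm.

Unless the density is convincing, I need new grids. I will request purified protein incubated on ice for two hours with 100 µM reserpine, keeping drug above protein, alongside an aliquot given nothing further. Binding can proceed without a gradient. Other groups' experience is mixed, so this pair is my test of what our protein does.

The heavy peak proves neither binding nor self-association, because treatment may have recruited a yeast complex. I will check its color, gel bands and mass spectrometry matches to the host. Docking waits until I have a demonstrably occupied pocket.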